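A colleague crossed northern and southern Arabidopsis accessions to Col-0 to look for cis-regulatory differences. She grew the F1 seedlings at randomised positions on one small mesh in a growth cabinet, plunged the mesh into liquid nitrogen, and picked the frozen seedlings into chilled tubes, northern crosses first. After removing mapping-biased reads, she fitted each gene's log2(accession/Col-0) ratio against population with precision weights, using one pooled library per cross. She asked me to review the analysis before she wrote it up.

Her comparison is sound. The thing to ask of such an experiment is whether the groups were alive under different conditions when sampled. Two alleles can react unequally to light, temperature or the clock, so cutting one population from living plants before the other can produce ratio differences that resemble divergence. That kind of harvest needs interleaving and a term for order.

Here the whole mesh went into liquid nitrogen at once. Transcription stopped in every seedling together, and filling the northern tubes first merely sorted tissue that was already frozen. Randomised positions also kept ancestry from tracking any gradient in the cabinet. There is no harvest sequence to adjust for and no reason to collect again.

She should keep her weighted model, log2(accession/Col-0) = population, and finish the ordinary counting checks, including that each library's log ratios are roughly symmetric about zero and that variation exceeds counting noise. Genes passing her false discovery threshold support cis-regulatory divergence in seedlings under those cabinet conditions. Whether the differences are adaptive would need other evidence.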